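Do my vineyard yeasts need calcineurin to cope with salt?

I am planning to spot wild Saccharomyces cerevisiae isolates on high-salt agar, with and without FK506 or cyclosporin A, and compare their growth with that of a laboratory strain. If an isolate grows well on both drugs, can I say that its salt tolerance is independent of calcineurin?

Make two independent calcineurin knockouts in that isolate first, deleting every copy of CNB1, which encodes the regulatory subunit. Compare them with their parent on agar and in shaken liquid, with and without salt, and do likewise for a drug-sensitive strain. In one tolerant Cryptococcus gattii strain, inhibitors understate what deletion does on agar at 37°C, especially FK506. Its mutants also outperform sensitive strains' mutants on plates but not in broth. Your yeasts may differ, hence the test. Claim independence only if both knockouts match their parent in both formats.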